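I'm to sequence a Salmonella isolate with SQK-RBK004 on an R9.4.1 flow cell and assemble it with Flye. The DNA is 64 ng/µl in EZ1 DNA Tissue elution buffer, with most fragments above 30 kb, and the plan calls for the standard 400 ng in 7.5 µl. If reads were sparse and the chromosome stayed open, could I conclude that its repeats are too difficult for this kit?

Most people would worry about sheared DNA, but fragments above 30 kb dispose of that. What catches my attention is that liquid from one procedure will make up most of the sample entering the next. Leftovers can suppress a sensitive step, making abundant material seem scarce. Something similar probably happens in peptide mass spectrometry, where detergents and polymers that survive desalting dampen ionization and fewer peptides are identified.

I would be giving the transposase over 6 µl of elution buffer. If that thinned the library, low coverage alone could leave gaps, and I'd wrongly blame the genome. So I couldn't draw that conclusion.

The reported limit for EZ1 eluate is 2 µl per reaction, although the evidence is thin and sodium azide is only a suspected cause. I'll take 2 µl, add 5.5 µl of water and skip cleanup. That gives 128 ng, and about 125 ng can close a chromosome. I'll consider repeats only if it stays open with 50× coverage, long reads and a second assembler.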